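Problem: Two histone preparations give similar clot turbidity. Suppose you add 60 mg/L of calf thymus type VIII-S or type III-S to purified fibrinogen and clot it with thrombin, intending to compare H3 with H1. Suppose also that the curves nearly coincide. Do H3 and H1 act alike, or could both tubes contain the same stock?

Matching curves can arise from different fractions: VIII-S sometimes raises turbidity as much as III-S and sometimes much less. Neither turbidity nor fiber thickness identifies a stock. By tryptic LC-MS/MS, III-S is mainly H1, but VIII-S is mainly H4 and H2 variants with minor H3.

Compare both tubes with histone standards on a 15% SDS gel, and confirm by LC-MS/MS. Only a gel and quantitative immunoblot showing almost nothing but H3 should persuade you to use that name. Otherwise, report VIII-S by mass as mixed core histones and repeat the comparison with pure H3.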